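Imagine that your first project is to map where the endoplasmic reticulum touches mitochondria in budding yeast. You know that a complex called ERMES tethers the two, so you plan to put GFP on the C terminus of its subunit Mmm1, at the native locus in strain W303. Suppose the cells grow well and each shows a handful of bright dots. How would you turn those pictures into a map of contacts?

Mark every dot, and your map will show contacts where there is no mitochondrion. About a quarter of W303 cells tagged this way contain dots that lie away from mitochondria and have no detectable ERMES partners. Why they form is unsettled, and healthy growth does not exclude them.

So an Mmm1 dot has to be checked against a mitochondrial marker, slice by slice, before you call it a contact. For your new map, put the tag on the C terminus of another subunit, Mdm12 or Mdm34, at its native locus, and image mitochondria alongside it.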